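Dear student,

Zebrafish larvae can receive fresh flavopiridol every day and still regain the phosphorylation that this kinase inhibitor first suppressed, possibly by making more kinase. Genes that fell early may then rise, so a late sample points the wrong way.

Something similar happens when people watch mood-altering clips before successive rounds of choices. Each clip still moves their reported mood, but its sway over their choices dwindles, for unknown reasons. In both cases, keeping up the treatment fails to keep up its effect.

That brings me to your project.

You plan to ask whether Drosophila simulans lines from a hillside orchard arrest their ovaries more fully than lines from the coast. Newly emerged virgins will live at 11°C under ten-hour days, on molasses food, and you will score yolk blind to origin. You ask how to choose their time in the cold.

Your incubator is the daily dose or the renewed clip, and arrest is the effect that might slip. If it does, a late dissection could make a line that arrests well look incapable of it.

For your species this is only a suspicion, but it has a close precedent. Among newly eclosed D. melanogaster under these conditions, roughly half make yolk within two weeks, few have any near three weeks, and about half have it again at six to nine weeks while still cold. So, unlike the fish or choice experiments, yours may also be sampled too soon.

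Treat deep arrest as a possible window in each line. Dissect four groups of ten at weeks 0, 1, 2, 3, 4, 6 and 9, counting any chamber at stage 8 or later, and compare whole curves.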